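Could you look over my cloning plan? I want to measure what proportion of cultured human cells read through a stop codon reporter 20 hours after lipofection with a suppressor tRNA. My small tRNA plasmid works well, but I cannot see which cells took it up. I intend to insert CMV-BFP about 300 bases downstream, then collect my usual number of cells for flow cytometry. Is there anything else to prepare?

Keep CMV-BFP on a second plasmid and mix it with the one that already works. Your tRNA is made by Pol III, and strong Pol II activity on the same molecule can reduce the proportion of responding cells severalfold. You could end up with only a percent or two, while seeing plenty of blue cells and normal brightness in the few responders. Check your existing backbone for a mammalian selection cassette too.

Run five small transfections: tRNA only, BFP only, both plasmids together, your proposed construct, and that construct with CMV inactivated. Match copy numbers and top up with promoterless filler. BFP alone sets background, while the inactive version separates transcription from added length. At 12 and 20 hours, score responders as a percentage of all live cells, keeping brightness as a separate measure. The supporting evidence is narrow, so verify that the mixture matches tRNA alone.

Should one plasmid prove essential, try a weaker promoter and provisionally grow ten times your usual cell number. Replace that allowance once you have your own percentage.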